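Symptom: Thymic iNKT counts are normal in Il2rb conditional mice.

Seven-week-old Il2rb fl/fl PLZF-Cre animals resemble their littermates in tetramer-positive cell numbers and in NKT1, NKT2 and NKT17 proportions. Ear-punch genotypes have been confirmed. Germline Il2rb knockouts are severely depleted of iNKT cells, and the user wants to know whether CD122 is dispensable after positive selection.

Likely cause: This outcome is expected. Excision in this cross is rare at stage 0, builds gradually and stays incomplete. Even deleted cells keep some surface CD122.

Action: Establish when the protein disappears, since promoter onset cannot tell you. Score deletion at each stage using an allele-linked reporter or sorted-cell genotyping. From CD122 fluorescence, compute the retained fraction as (deleted − background) / (same-stage control − background).

Interpretation: Report tolerance of partial, late loss. While CD122 remains, you cannot distinguish continued signalling from a requirement that has already passed, so do not call it dispensable.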